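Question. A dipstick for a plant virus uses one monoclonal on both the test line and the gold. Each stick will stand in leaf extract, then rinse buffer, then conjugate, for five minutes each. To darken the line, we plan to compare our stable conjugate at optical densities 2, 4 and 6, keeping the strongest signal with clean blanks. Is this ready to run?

Model answer. Two reagents want the same sites, and increasing one rival can crowd out another. In frog eggs, one potassium channel subunit similarly overshadows another supplied equally, for unknown reasons. On some ordinary same-antibody strips, extra conjugate or heavier coating weakens the line, probably by covering antigen before capture. Results vary between laboratories, so those strips need both settings checked upwards and downwards.

That interference requires detector to meet antigen before the line does. Here the virus is already captured, and unbound virus rinsed away, when gold arrives. Run the comparison as planned, and keep the darkest line whose blank stays clear.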